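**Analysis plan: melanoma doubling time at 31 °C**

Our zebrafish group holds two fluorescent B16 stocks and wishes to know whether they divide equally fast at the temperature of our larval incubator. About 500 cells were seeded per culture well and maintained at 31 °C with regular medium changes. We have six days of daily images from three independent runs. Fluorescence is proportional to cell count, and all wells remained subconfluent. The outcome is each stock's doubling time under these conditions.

Most analysts would begin by fitting an exponential curve, and that is appropriate here.

A single rate becomes misleading when a graft expands and is then lost. B16 cells in zebrafish yolk can follow that course, falling sharply at 5 to 6 days post-fertilization, probably through host rejection. Other cells stall or decline in yolk despite growing at other sites. Our cells are in culture wells, with neither yolk nor host, so no site comparison or immunosuppression arm is needed.

We will calculate signal as fluorescent area × mean background-corrected intensity and regress its natural logarithm on time for each well. After routine inspection of residuals, we will convert the slope k to doubling time as ln(2)/k. Wells will be averaged within each run, and the stocks will be compared with runs as replicates. We will report the difference with a confidence interval.

The conclusions will apply to culture. Graft behavior is inconsistent across laboratories, so anyone later injecting these stocks should verify their growth in larvae.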